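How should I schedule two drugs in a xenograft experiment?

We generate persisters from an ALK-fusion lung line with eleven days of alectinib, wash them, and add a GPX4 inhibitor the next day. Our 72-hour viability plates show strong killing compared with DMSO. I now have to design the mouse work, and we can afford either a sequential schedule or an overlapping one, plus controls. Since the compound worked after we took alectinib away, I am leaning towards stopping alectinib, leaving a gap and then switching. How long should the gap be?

Blot phospho-ALK and total ALK under your plate conditions before choosing a schedule. ALK can still be off a day after alectinib is removed, so your sequential experiment may have been an overlap as far as the cells were concerned. Viability readings cannot distinguish the two.

Repeat the same wash and collect vehicle wells on days 0, 1, 3, 4, 7 and 15. Take the phospho/total ratio, subtract the ratio for persisters left on alectinib, and divide by the parental ratio minus that same on-drug value. A result near one indicates recovery. ERK and AKT can rebound through EGFR/HER3, so don't use them as proxies.

As soon as ALK recovers, test your compound with and without alectinib, and confirm that the cells are still tolerant. Killing in both arms supports trying a sequential schedule. Killing only with alectinib favours overlap. If sensitivity and tolerance have both faded, the mechanism is unresolved, but you have no support for a gap that long.

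It is not established that GPX4 sensitivity requires ALK suppression. Culture timing may not transfer to mice either, so check tumour phospho-ALK before fixing any gap.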